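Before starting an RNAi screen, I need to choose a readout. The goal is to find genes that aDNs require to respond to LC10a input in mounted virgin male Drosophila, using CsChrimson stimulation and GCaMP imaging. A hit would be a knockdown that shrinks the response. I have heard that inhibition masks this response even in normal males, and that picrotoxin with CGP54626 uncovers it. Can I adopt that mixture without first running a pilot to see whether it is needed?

Yes. Yours is the very pathway and preparation in which it works. Inhibition leaves male aDNs with no detectable response to LC10a in plain saline, so a drug-free screen would give your knockdowns nothing to reduce.

Give each brain 15 minutes in 300 µM picrotoxin and 50 µM CGP54626, and keep both present while stimulating. Picrotoxin also works at 150 µM, but the higher dose gives a bigger signal from which to measure a loss. Image the dendrites at the contact before and after treatment, as axons give no clear response.

Spontaneous transients under picrotoxin could make a true hit look normal. Score only stimulus-locked activity that is absent from vehicle-only males and drug-treated males raised without retinal. Put control RNAi males in every batch, and if they are silent, check stimulation in AL5a before scoring anything.

The signal most likely crosses the direct contact, though a disinhibited relay could carry it, so describe hits as genes needed for the response under disinhibition. Go ahead and use the mixture from your first batch.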